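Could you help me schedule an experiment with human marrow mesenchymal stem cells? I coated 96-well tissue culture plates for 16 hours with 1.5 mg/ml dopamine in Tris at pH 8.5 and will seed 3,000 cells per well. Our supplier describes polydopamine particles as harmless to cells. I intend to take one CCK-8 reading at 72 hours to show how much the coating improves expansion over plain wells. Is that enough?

Plan for a lower reading at 72 hours. Although polydopamine boosts attachment and signal for about the first 12 hours, it slows division, so plain wells usually lead from 24 hours onward. This requires contact with the coating, which particle safety says nothing about.

Add readings at 6, 24 and 48 hours, each divided by its own plain control. Count cells by DNA content, expecting fewer cells with the same blank-corrected signal per cell, and confirm with EdU. Reports from other groups are mixed, so verify the reversal in a pilot first.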